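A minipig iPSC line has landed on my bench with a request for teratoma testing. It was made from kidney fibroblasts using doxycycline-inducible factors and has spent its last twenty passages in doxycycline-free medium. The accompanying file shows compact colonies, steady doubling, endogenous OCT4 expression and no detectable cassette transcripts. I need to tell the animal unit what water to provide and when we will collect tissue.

Twenty passages without doxycycline, with the cassette silent, tell me that this line renews itself unaided. Prolonged dosing followed by a brief withdrawal is meant for cells that still need induced factors, because their tumors can regress quickly once the drug stops. My cells have no such support to lose.

I will request ordinary water, inject immunodeficient mice, monitor growth and collect at our usual approved endpoint. Then I will assess histology and confirm that the ectoderm, mesoderm and endoderm I score are of pig origin.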